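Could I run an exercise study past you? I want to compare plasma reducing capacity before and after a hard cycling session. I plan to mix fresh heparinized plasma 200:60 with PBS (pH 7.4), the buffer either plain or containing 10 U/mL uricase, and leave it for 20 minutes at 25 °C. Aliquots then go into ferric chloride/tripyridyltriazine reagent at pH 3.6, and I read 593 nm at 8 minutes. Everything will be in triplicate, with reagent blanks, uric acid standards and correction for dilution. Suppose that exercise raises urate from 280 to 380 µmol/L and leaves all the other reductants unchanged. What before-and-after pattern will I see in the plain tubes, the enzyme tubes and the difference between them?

This assay counts electrons donated to ferric iron, since the resulting ferrous complex absorbs at 593 nm. Each urate molecule supplies about two, and urate usually accounts for roughly 60% of the plasma signal. Uricase takes it on to allantoin, which contributes essentially nothing, so the drop with enzyme measures urate's share.

That depends on the digestion finishing, because leftover urate would pass for other antioxidants and shrink the difference. Is there enough enzyme? Taking your volumes as microlitres, the post-exercise tube holds 76 nmol of urate and 0.6 U of uricase, nominally enough to convert 600 nmol per minute. Even at a tenth of that rate, allowing for pH 7.4, you would need only a minute or two. The reaction slows as urate runs low and dissolved oxygen is replenished from the air, but 20 minutes leaves ample margin in such a small volume.

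So the plain tubes will rise after exercise by about 200 µmol/L in ferrous equivalents, once corrected for dilution. The enzyme tubes will read much lower and be essentially the same before and after. The difference will rise from about 560 to 760 µmol/L in ferrous equivalents, or about 280 to 380 µmol/L against your urate standards. If the other reductants contribute, say, 400, you would see roughly 960 rising to 1,160 in the plain tubes and 400 both times with enzyme, with urate explaining the whole increase.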